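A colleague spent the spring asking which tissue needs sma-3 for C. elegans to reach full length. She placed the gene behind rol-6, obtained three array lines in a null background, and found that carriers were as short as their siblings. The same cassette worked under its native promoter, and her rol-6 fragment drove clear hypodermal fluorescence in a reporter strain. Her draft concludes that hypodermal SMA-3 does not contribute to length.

The conclusion should wait. Her controls establish that the cassette is functional and the promoter reaches the hypodermis, but both can be true while a collagen promoter fails to rescue a Smad mutant. Switching to dpy-7 carries a similar risk, and injecting more rol-6 construct is unlikely to help.

Two additions matter most. She should rebuild with elt-3, the better first choice, which may restore something under half of the native-promoter gain. She should also compare pharyngeal sma-3, driven by myo-2 plus marg-1, with the same mixture containing her existing rol-6 plasmid. That apparently inactive plasmid can add substantial rescue in company, which would undermine her conclusion.

For each mixture, she needs several lines picked as fluorescent larvae. She should measure synchronized worms at 96 hours after egg laying at 20°C, repeat near 120 hours when slower siblings are also laying, and report 100 × (carrier mean / sibling mean − 1).

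The advantage of elt-3 is unsettled, and dpy-7 has worked in some hands, so she should verify it using one allele and one cassette throughout.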